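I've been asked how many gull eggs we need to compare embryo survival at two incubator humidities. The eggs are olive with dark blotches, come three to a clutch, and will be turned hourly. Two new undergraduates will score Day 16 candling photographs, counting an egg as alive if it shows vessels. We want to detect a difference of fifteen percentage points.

My calculation needs a survival rate, and this one depends on beginners seeing thin lines through a patterned covering. When a sign is hard to see, cases that have it get counted among those that don't. Here the blotches could turn living embryos into recorded deaths, lowering survival in both groups and narrowing any gap. More eggs won't remove that bias.

In crested ibis photographs, vessels are a weak guide, probably because markings and image quality conceal them. The better-supported cue is the air-cell border at the blunt end: sharp suggests alive, blurred suggests dead or infertile.

For gulls that needs checking. I'll have both students score the border blind on eggs of known status, telling them that missing vessels don't mean death, and use eggs that hatched to see whether it is sharp by Day 16. Their error rates on living and dead eggs will then go into the sample size.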